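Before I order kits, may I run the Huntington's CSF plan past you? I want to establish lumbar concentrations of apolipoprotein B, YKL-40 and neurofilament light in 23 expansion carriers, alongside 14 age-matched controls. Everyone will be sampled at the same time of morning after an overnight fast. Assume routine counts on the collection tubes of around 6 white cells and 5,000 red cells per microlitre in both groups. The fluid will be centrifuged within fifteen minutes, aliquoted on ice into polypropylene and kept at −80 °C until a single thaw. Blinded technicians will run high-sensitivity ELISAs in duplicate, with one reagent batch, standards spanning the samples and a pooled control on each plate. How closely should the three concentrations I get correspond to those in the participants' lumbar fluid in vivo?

Let's start with the red cells. Blood holds about five million per microlitre, so 5,000 means we have roughly one part blood per thousand, or about 0.05% plasma. That much blood also accounts for the six white cells. Prompt centrifugation removes the cells, but leaves the plasma proteins.

Now we compare what the blood adds with what was already there, using rough figures. Plasma apolipoprotein B is about 1 mg/ml, so we add about 500 ng/ml. It travels on large particles that barely enter CSF, where native levels are of the order of 100 ng/ml or less. The added protein therefore probably exceeds the native amount severalfold or more. Matching red cell counts between groups won't rescue an absolute concentration, and any group difference could simply reflect plasma lipids.

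For YKL-40, plasma and CSF both contain tens to hundreds of nanograms per millilitre, so we change the result by about 0.1% or less. Neurofilament light is tens of times more concentrated in CSF than in plasma, so the addition is smaller still. Both should tolerate the planned storage and single thaw.

We can therefore expect YKL-40 and neurofilament light to match lumbar values within ordinary assay accuracy, while apolipoprotein B will be substantially overestimated and mostly reflect blood from the puncture. For that analyte we need later, clear fractions, ideally below about 50 red cells per microlitre, with paired plasma. Subtracting the blood contribution at 5,000 cells would be too imprecise, so without cleaner samples we should skip that kit.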